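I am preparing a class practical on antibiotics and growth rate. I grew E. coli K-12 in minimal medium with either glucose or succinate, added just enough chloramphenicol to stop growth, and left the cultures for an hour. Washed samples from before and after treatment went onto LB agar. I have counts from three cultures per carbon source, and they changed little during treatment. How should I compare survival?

Use the plate counts as they are. Rich agar can miss survivors of β-lactam treatment, whose damaged walls may allow recovery only in liquid. Your drug is chloramphenicol, which at this dose reversibly halts protein synthesis and does not attack the wall, so that concern does not apply.

Calculate CFU/mL as colonies divided by the product of plated volume and dilution. Divide each culture's final value by its starting value, then compare the log fractions between carbon sources with a Welch confidence interval. Fractions near one indicate arrest with little killing.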